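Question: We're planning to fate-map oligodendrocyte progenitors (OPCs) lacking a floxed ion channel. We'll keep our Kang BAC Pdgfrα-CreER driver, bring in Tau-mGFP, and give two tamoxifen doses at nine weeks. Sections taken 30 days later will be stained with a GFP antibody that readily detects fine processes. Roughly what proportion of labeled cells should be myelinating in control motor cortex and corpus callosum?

Best answer: People often fear that thin sheaths will be too faint to score, but your antibody takes care of that.

To get a proportion, you need to know which cells make up the denominator, and you're relying on the driver's reputation for that. Selectivity is really a property of the whole cross. A reporter at another locus can recombine more easily, or shine in cells where the previous one was inconspicuous.

With your cross, I would expect no usable percentage. Kang behaves well with Rosa26-YFP, but with Tau-mGFP the signal can blanket cortex, callosum and the wider CNS until you can't identify an OPC or a new oligodendrocyte. Dropping to one dose or collecting on day 7 is unlikely to help. This comes from one laboratory's experience, and the labeled cells are unidentified, though neurons are plausible because they express so much tau.

Get Rivers Pdgfrα-CreERT2 for the tracing, checking its provenance because the names are so alike, and pilot it. Sort GFP-positive cells into OPCs (PDGFRα-positive), premyelinating cells (negative, without internodes) and myelinating cells (with internodes). At day 30, expect the last group to be around 20% in motor cortex and 60% in callosum.

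Rivers reaches only about half of OPCs, which could mute your phenotype. Back it up in Kang mice lacking Tau-mGFP: start 0.2 mg/mL EdU water on day 7, continue for about 24 days, and compare EdU-positive, CC1-positive cell densities.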